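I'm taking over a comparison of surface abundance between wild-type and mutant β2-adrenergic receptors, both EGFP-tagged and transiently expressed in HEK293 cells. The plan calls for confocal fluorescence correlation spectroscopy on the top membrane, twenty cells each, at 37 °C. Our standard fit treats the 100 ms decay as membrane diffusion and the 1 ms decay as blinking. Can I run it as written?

What establishes that these molecules are at the surface? Only that they share a detection volume with it. Things that are merely close get counted as components whenever the method can't separate them, and unequal amounts then mimic a real difference. Purified photosystems do this: they carry varying amounts of loose pigment, which can look like a mutation's effect on the built-in pigments.

My loose material would be receptor on internal membranes, well within a focus about 2 µm long. The standard fit would overcount surface receptors and exaggerate the dark fraction. If the mutant is held inside more than the wild type, I could underestimate its surface defect.

I'll revise the fit first. That 1 ms decay can be intracellular receptor diffusing, even if no EGFP has been cut loose. I need slow 2D and fast 3D diffusion added together, then multiplied by a photophysics factor starting at 5–10 µs. For a few cells of each construct, I'll open the pinhole to twice its diameter. A longer fast time will mean diffusion, which I'll report separately from the surface pool. Only if it ignores the volume change will I call it blinking.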